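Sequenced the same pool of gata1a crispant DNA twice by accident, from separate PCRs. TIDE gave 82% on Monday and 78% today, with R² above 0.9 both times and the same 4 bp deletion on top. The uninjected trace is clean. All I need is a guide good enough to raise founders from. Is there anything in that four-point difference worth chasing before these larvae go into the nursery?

No, put them in the nursery. Four points is ordinary variation between separate PCRs and TIDE fits, and the good R² values, matching top deletion and clean control all support a guide editing at about 80%. That is plenty for founders.

The main risk is that the guide works too well, because gata1a loss causes anaemia and heavily edited larvae may survive poorly. Raise extra, and if many look bloodless, add a batch injected with a half to a quarter of the RNP dose.

At about three months, outcross the adults and genotype 16–24 embryos from each. That 4 bp deletion is a good allele to look for, since it shifts the frame if it lies within coding sequence. Confirm the exact allele by sequencing your F1 fish.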